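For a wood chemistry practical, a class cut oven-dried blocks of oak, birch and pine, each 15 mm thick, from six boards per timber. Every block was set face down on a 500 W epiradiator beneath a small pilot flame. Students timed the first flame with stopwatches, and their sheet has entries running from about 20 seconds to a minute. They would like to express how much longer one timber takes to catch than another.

Write each stopwatch reading as T = t + e, where t is the true delay and e is the error from handling and reaction time. The observed ratio between timbers is therefore (t₁ + e₁)/(t₂ + e₂).

If both true delays approach zero, this becomes a ratio of errors. That can happen when thin grass touches the hot disc and lights at once, and the remedy is to hold it above the surface to slow the heating.

These solid blocks need at least 20 seconds, because heat keeps draining from the exposed face into the interior. An error of half a second is at most 0.5/20 = 2.5% of a reading. Hence T₁/T₂ closely approximates t₁/t₂, and direct contact has served the class well.

Proceed by taking natural logarithms of the readings and averaging within each board. For two timbers, calculate the difference d between their mean log delays and its Welch confidence interval, with boards as replicates. The required ratio is exp(d), and exponentiating the limits gives its interval. State the block size and pilot flame position alongside it.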